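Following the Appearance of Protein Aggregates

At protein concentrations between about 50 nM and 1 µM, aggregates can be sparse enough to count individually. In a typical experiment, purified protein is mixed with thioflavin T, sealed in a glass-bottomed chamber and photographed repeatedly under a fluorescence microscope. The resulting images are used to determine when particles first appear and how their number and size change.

Most beginners add a generous molar excess of dye to ensure bright staining. Yet dye present during assembly can hinder it, and just 10 µM can suppress aggregation of dilute full-length p53. Begin instead at 1 µM, which reveals p53 particles without significant interference. Because other proteins may differ, take the most dilute sample that aggregates measurably and grow it in 0, 0.5, 1, 5 and 10 µM dye. Match final dye concentrations before comparing particle number, area and brightness. Adopt the smallest amount that allows live detection and reproduces growth without dye.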